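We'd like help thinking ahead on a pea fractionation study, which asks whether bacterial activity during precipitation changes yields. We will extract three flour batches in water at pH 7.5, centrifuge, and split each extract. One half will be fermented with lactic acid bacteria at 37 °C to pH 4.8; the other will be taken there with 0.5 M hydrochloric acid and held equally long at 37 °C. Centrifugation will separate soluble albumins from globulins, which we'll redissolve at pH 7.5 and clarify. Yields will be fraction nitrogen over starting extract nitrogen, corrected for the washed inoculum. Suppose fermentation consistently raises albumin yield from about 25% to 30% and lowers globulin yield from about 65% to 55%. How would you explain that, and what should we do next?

The likeliest explanation is bacterial proteolysis, which converts some globulin into peptides that stay soluble at pH 4.8. Your nitrogen assay counts these as albumin, so the gain need not represent more intact albumin. Combined recovery also falls from 90% to 85%, and the missing nitrogen is probably in new bacterial cells and insoluble protein removed during clarification.

Could lactate versus chloride explain the shift instead? Precipitation depends mainly on pH and ionic strength. Both halves reach the same pH, where lactic acid is about 90% dissociated, leaving similar amounts of monovalent anion, roughly tens of millimolar. Specific anion effects at that level are unlikely to move globulin yield by ten points, so hydrochloric acid is a reasonable control.

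Next, run SDS-PAGE on both fractions and measure free amino groups and TCA-soluble nitrogen in the supernatants. Proteolysis should give weaker globulin bands and more small peptides, without stronger albumin bands. Measure nitrogen in the clarification pellet to close the balance.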